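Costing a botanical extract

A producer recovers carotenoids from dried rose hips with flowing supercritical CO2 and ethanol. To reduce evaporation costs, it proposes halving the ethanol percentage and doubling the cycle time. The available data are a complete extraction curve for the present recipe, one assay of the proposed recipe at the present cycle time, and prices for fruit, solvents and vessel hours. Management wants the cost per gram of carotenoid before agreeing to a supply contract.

Unit cost is batch cost divided by product recovered, so the quotation depends on the yield of the longer cycle. It is tempting to extend the new recipe toward the old recipe's final yield. However, reducing the modifier can lower the plateau itself, leaving the producer paying for hours that recover very little. Establish the yield first.

1. Run both recipes in replicate, taking timed fractions to at least twice the present duration. The proposed recipe's late fractions matter most. Calibrate the assay down to their concentrations.
2. Plot cumulative yield per gram against the solvent-to-feed ratio, F = flow × time / plant mass. Keep absolute units, because scaling each curve to its endpoint conceals different plateaus.
3. Fit Y = A × (1 − exp(−kF)) to each recipe, where A is the plateau and k the rate constant. Use a common A only if the curves converge.
4. Multiply the equal-time yield ratio by the proposed recipe's own gain from the longer cycle. Doubling gives a factor of about 1.1 once that curve has flattened, but can give much more while it rises. Read both quantities at production values of F, since large vessels often receive less solvent per gram.
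5. If the plateau is low, re-extract the residue with the present recipe. Further product shows that the fruit was not exhausted.
6. Before settling on a recipe, vary ethanol, temperature and pressure together, for example in a Box-Behnken design with replicated center points. Heating can help at high ethanol and hurt at low ethanol. Favor a high plateau and stop when the curve levels off.
7. Calculate cost per gram as batch cost / (plant mass × Y).

If actual yield is two thirds of the forecast, unit cost is 50% higher than quoted. The evidence for lowered plateaus is limited and mixed, and weaker recipes sometimes almost catch up, so verify the curve on the fruit being purchased.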